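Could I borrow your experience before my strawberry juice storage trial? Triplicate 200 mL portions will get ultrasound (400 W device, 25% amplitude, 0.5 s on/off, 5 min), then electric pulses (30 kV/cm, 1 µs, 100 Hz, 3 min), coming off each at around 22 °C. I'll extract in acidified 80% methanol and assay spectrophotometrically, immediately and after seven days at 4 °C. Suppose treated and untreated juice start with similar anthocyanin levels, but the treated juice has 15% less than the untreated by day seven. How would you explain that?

The first thing I look at is that 22 °C, because both treatments put energy into the juice, and anthocyanins are sensitive to heat. Could this just be mild cooking? You'd need something like 60 °C or more, held for a good while, to lose much pigment, and your juice comes off each step at room temperature after eight minutes of treatment in all. Any warmer spots near the probe or electrodes are brief. Heat damage should also show up straight away, whereas your two juices start level. So I'd set heating aside.

That leaves something the treatment changed that keeps working in the fridge. My first choice is enzymes. Cavitation and electroporation open up pulp cells, releasing polyphenol oxidase, peroxidase and glycosidases, and conditions this mild should leave much of their activity intact. Polyphenol oxidase turns other phenolics into quinones that attack anthocyanins, while glycosidases remove the sugar and leave an unstable aglycone. Both continue slowly at 4 °C. Sonication can also generate a little peroxide, which could add to the oxidation.

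Is that enough for 15%? Over seven days, it takes only roughly 2% extra loss per day, which is quite plausible for a pigment as fragile as strawberry's pelargonidin glucoside. It also fits the matching starting values. Acidified methanol extracts pigment from intact and broken cells alike, so opening them needn't raise your first reading, and the slow reactions have barely begun by then.

Assuming the gap is well beyond the scatter of your triplicates, I'd say the treatment accelerated anthocyanin breakdown during storage by a nonthermal route, most likely by bringing still-active enzymes into contact with their substrates. The pigment readings alone won't identify the reaction, but if you want to pin it down, measure soluble polyphenol oxidase and peroxidase activity in both juices on days zero and seven.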